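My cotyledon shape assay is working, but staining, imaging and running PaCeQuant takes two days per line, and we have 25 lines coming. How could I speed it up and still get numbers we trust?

I'd cut the number of images per line, process lines in batches, and let PaCeQuant run overnight. Time one ordinary run first, so you know which step deserves the most effort.

Your existing data will tell you how much you can drop. Subsample it to fewer fields and seedlings, and see when the smallest difference you care about becomes unreliable. Eight to ten seedlings per line, with one cotyledon and 20 to 30 complete cells each, is a reasonable starting point. Cut fields before seedlings, because the seedling is your replicate.

Stagger sowing into five batches of five lines, each with wild type and ideally a known shape mutant. Keep the age, surface and blade region fixed. Stain in a multiwell plate, mount several cotyledons per slide, and prepare the next slide while one is scanning. With a 20x objective, saved stage positions, minimal averaging and shallow stacks through the epidermis, a batch in one or two days is a sensible target. Keep fields wide enough to hold the largest cells whole.

Run PaCeQuant on whole folders with fixed settings and the correct pixel calibration. Glance at every overlay, but replace poorly stained images under a rule set in advance instead of repairing them at length. PaCeQuant may miss large, highly lobed cells, making a more lobed line look like wild type. Where those cells are missing or split, measure area, circularity and solidity in ImageJ for that line and its wild type, outlining every complete cell touching each field's diagonal. Test the first image of each session straight away, since weak staining is much cheaper to fix while you're at the microscope.

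If confocal time is the limit, fixed and cleared cotyledons can be stored and imaged by DIC, though segmentation is harder. If correcting outlines is the limit, try Cellpose or PlantSeg and pass the results to PaCeQuant for measurement. Crossing a membrane marker into 25 lines won't pay off for one screen.

Before committing, check that the shortened protocol recovers the difference between wild type and your subtlest known phenotype. Include a line with increased lobing if you can, since one with reduced lobing only tests that direction. Then confirm hits and borderline lines from an independent sowing with the full protocol.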